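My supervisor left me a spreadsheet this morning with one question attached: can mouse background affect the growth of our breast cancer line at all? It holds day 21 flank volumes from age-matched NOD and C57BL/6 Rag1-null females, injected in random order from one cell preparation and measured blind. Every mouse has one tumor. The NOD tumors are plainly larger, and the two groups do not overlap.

Only one site was used, so could it be hiding something? That matters when hosts look alike and someone concludes that background is irrelevant, since flank and fat pad can each miss an effect visible at the other. These hosts already differ, and I am asked only whether an effect exists. Equal growth in the fat pad would not undo it. I will run the usual two-sample comparison on log volumes, report the ratio with its confidence interval, and answer that background affects this line's growth in the flank.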